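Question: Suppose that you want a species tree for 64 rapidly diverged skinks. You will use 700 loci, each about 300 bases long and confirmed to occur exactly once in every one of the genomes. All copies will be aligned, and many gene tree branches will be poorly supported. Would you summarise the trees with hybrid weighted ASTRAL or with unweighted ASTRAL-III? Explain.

Model answer: Paralogy is the customary worry, but the confirmed single copies give little ground for it.

Each input carries little information, which raises the question of whether the usual ranking of methods holds. It can fail when the inputs each cover only a small part of the whole. Although hybrid weighted ASTRAL wins with 20–60% of species randomly missing, it can lose at 80%, even with noisy gene trees. The cause is unknown, and the response is to run Asteroid and unweighted ASTER alongside ASTRAL-III. Loci limited to particular clades favour support-weighted ASTRID instead.

Both exceptions require missing species, and these loci, however short, contain all 64. What remains is gene tree uncertainty, which weighting usually handles well by discounting unreliable quartets. I would therefore use hybrid weighted ASTRAL, leaving weak branches uncollapsed and supplying aBayes supports rescaled as (3s − 1)/2.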